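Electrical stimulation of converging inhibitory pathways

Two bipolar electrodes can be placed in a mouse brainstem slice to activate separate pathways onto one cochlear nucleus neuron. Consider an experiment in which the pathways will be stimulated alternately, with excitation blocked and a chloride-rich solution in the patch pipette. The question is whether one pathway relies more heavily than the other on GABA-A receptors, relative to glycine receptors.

Each current follows I = g(V − Erev), so an amplitude ratio equals a conductance ratio only when driving forces match. With optical stimulation in this nucleus, GABA-A currents can reverse 10–15 mV negative to glycine currents and as much as 30 mV or so negative to the calculated chloride potential. A routine holding voltage can therefore make a mixed pathway look purely glycinergic. The evidence differs across laboratories, and electrically evoked responses need their own check.

In about five cells, stimulate each pathway at randomized 10 mV steps from −107 to +13 mV. Repeat in 2 µM strychnine, then confirm complete block with 10 µM gabazine. Average baseline-subtracted current over a fixed window, and correct voltages for junction potential and uncompensated series resistance. Subtract the strychnine curve from control to estimate glycine. Run equally long recordings without these antagonists to gauge drift.

If well-resolved zero crossings coincide, one distant voltage will serve. If they separate beyond drift and error, slopes are the logical measure, although their added accuracy remains unmeasured. Compare the pathways using their GABA-A to glycine slope ratios at −60 mV.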